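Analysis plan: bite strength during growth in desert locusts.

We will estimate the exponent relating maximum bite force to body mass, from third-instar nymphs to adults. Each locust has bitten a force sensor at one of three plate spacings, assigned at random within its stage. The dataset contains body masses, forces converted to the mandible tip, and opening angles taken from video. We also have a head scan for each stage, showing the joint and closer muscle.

The usual correction applies one force-angle curve to everyone, which can push the exponent the wrong way if the optimal angle shifts with size. Small nymphs may open wider yet be nearer their optimum than adults.

We will therefore build a force-angle curve from each stage's anatomy and fit its optimum to that stage's bites. We will regress these optima on mass, assuming no direction, and pool them only if they agree. After scaling each curve to a maximum of one, we will divide every force by its curve's value at the recorded angle and regress log corrected force on log mass.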